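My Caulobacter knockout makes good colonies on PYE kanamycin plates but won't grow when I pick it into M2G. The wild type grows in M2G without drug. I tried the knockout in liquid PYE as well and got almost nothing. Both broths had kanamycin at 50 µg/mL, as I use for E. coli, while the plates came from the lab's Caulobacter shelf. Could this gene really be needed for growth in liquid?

Probably not. The likeliest problem is too much kanamycin. Caulobacter is normally selected at 5 µg/mL in liquid and 25 µg/mL on plates, so 50 in broth can stop even a resistant strain.

Pick a fresh colony into PYE with 5 µg/mL and into PYE without drug, and shake at 30°C with wild type controls. Once it grows, wash and dilute into M2G at an OD of about 0.05. A verified gene replacement needs no selection, so compare growth without drug, but keep selection if it is a single-crossover insertion.

If it then grows in PYE but not M2G, suspect a nutritional requirement. Only failure in drug-free PYE too would suggest a real problem with liquid growth, which you should confirm by complementation.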